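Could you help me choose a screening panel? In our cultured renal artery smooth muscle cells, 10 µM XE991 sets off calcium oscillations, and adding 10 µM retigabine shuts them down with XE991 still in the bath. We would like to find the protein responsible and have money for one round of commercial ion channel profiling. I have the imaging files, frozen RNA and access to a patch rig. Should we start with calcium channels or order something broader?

Hold the order until you know how much Kv7 current your XE991 removed. A 10 µM dose blocks most Kv7.4 current, and retigabine barely brings it back. It spares about half the current through Kv7.5-containing channels, which retigabine can drive past its original size. Even partial block can start oscillations, so your screen could be hunting for a protein that is not needed to explain the result.

1. Use the frozen RNA for quantitative PCR of the Kv7 subunits. Back this with immunostaining, without ranking subunits by the brightness of different antibodies.

2. Estimate the unblocked fraction as u = 1/(1 + concentration/IC50). Use 1–5 µM for Kv7.1–7.4 and about 60 µM for Kv7.5. Substitute measured inhibition when you have it, because the formula tends to overstate what remains of Kv7.5.

3. Multiply u by retigabine's fold enhancement at the voltage relevant to your cells. A product near or above one suggests that Kv7 alone could account for the reversal. Kv7.1 offers no rescue because retigabine does not activate it.

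4. Put most of your effort into voltage clamp. Record current in vehicle (Iv), XE991 (Ix) and both drugs (Ir), and calculate (Ir − Ix)/(Iv − Ix). One means full recovery. Run expressed Kv7.4 as a sensitive comparison. If you also express Kv7.5, it may need Kv7.3 to give usable current.

5. Record membrane voltage together with calcium. Kv7 rescue should repolarize the cells as spiking ends, and should fade as you deepen the block.

Buy the panel if retigabine still works once you have confirmed that almost no Kv7 current remains. Calcium channels would then be a sensible start. Bear in mind that the rescue explanation rests on transfected heteromers at −20 mV and does not exclude extra targets. Other groups' findings vary, so test it in your renal cultures.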